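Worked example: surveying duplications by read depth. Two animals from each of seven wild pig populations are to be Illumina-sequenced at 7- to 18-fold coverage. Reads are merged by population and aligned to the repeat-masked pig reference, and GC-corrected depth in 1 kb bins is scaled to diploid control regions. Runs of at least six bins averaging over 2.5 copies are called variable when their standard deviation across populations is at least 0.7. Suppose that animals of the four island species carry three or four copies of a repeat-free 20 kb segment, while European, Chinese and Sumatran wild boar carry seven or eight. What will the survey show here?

The segment should be called as a variable duplication. It spans about twenty bins, well over the six required, and exceeds 2.5 copies in every population. Four populations near 3.5 copies and three near 7.5 give a standard deviation of roughly 2.1, three times the cutoff.

Could merging two animals' reads mislead us? A merged estimate is their coverage-weighted average, which would represent a population poorly if its members differed as much as the populations do. Here, animals within a population differ by at most one copy, while the groups differ by at least three. However unequally the two animals contribute, each island pool lies between three and four and each boar pool between seven and eight. Even the closest case, four against seven, gives a standard deviation of about 1.6. With thousands of reads across the segment, counting noise is far too small to close that gap.

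The first reading holds: the survey will report a variable region of about 20 kb, with roughly twice as many copies in wild boar as in the island species.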